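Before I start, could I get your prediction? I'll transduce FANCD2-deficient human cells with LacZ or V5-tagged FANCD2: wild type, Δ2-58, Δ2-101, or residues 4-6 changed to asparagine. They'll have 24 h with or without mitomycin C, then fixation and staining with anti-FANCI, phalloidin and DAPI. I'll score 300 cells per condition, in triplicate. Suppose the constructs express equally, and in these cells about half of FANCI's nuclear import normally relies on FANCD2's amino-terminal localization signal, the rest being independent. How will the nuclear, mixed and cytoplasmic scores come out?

Let's draw two routes into the nucleus for FANCI, one with FANCD2 and one independent. Wild type restores both. LacZ leaves only the independent route, as do the deletions, which remove the localization signal. Changing residues 4–6 removes one basic cluster, so we may retain some import there.

Could the deletions also stop FANCD2 binding FANCI? The proteins make extensive contacts beyond the first hundred residues, so complete loss is unlikely, especially with the three-residue substitution. Even if binding failed, we would lose the same route and predict similar scores. Co-immunoprecipitation would matter for proving the mechanism.

We might also wonder whether cytoplasmic FANCD2 traps FANCI. That could push the mutants somewhat beyond LacZ, but emptying the nucleus would require it to block the independent route almost completely, and we have no reason to expect that.

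So we predict mostly nuclear scores with wild type, and mostly mixed scores with LacZ, Δ2-58 and Δ2-101. The asparagine mutant should shift towards mixed, probably less strongly. Purely cytoplasmic cells should be a small minority, because each cell keeps about half its import. Mitomycin C should produce nuclear FANCI foci chiefly with wild type, while leaving that ordering much the same.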